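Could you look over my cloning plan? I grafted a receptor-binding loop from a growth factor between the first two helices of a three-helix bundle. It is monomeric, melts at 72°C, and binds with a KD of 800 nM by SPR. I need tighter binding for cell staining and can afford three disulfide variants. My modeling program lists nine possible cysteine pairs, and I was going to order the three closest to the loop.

Those three could leave you with a winner tenfold or more weaker than a variant you never made. Even at your melting temperature, helices can sit splayed, and tying their distant ends may realign the loop.

Order one scaffold-only pair joining the far ends of helices one and two, one near the graft junctions, and one linking the loop to helix three. Spare the receptor contacts. Run every monomeric variant beside the parent, and choose by KD and off-rate. Evidence for distant sites is limited, so let your SPR decide.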